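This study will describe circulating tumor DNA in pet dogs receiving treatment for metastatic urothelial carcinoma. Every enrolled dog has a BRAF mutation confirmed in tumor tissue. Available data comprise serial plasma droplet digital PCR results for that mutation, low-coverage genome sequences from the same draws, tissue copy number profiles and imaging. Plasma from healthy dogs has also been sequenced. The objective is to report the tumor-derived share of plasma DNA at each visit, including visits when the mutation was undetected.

The natural first choice is to score BRAF-negative visits as nearly tumor-free and accept ichorCNA estimates elsewhere. We will do neither automatically. A single-locus negative sets no ceiling on genome-wide signal. Separately, ichorCNA can stall around 5% despite 6× coverage and low-purity initialization, although it often returns under 3%, or zero with tumor DNA present. These expectations come from human plasma and need checking in dogs.

Before classifying visits, we will establish the floor of our canine pipeline using two groups: healthy dogs withheld from the normal panel, and treated dogs with independently documented low burden. If the treated group reads higher, its range will govern. Correlations within quartiles of positive BRAF allele fractions will show where agreement fades.

Estimates on any plateau will be recorded as unquantifiable, and zeros will not be recorded as clearance. BRAF-negative visits clearly exceeding the floor will be retained as plausible tumor signal. For each, we will compare gains and losses with the dog's tumor and adjacent visits, and review the imaging.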